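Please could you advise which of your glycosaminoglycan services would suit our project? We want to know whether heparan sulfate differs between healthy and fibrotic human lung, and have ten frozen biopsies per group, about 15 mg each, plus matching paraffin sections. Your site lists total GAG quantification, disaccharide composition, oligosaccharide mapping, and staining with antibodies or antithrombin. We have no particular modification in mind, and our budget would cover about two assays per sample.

We would suggest disaccharide composition on the frozen biopsies and anti-heparan sulfate antibody staining on the paraffin sections.

Disaccharide analysis is the best broad survey, giving both the amount of heparan sulfate and its N-, 2-O- and 6-O-sulfation. Around 15 mg is normally enough with a sensitive method, though we would check recovery on spare tissue first. Staining with an antibody such as 10E4, alongside a heparinase-treated control, then shows where the changes lie. That matters because fibrosis is patchy, and a bulk difference may just reflect a different mix of cells and matrix.

Total GAG quantification would add little, as it pools heparan sulfate with other GAGs. Oligosaccharide mapping needs more material and is better as a follow-up. Standard disaccharide analysis largely misses 3-O-sulfation, so if that later becomes an interest, the mapping should include LC-MS/MS of 3-O-sulfated tetrasaccharides. Antithrombin staining can locate one class of those sites, but does not reflect the total.

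Please keep the biopsies at -80°C, ship them on dry ice, and tell us about any OCT embedding or heparin given to donors, since both can interfere. Send about four unstained sections per case on charged slides, plus an adjacent trichrome if available. Match the groups for age, smoking and sampling site where possible, and ask for results per dry weight as well as percentage composition, because extra collagen can distort normalisation.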